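A result can pass every internal check and still depend on a choice that those checks never vary.

In computational chemistry, one popular method makes small fused rings in an excited state look more antiaromatic than a more elaborate method does. Its spin diagnostic gives no warning, and the reason is unknown.

In evolutionary genetics, weak gene flow inferred from one sequence per species can be supported by several three-species analyses, then rejected when all species are included, possibly because each sequence blends two parental copies.

Consider this booking request.

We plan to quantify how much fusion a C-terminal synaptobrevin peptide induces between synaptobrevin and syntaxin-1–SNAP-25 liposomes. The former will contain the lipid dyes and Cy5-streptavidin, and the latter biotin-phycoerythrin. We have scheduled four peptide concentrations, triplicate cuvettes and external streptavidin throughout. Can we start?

These replicates and leakage controls all keep one labeling scheme, so, like the spin diagnostic or the small species sets, they cannot test the underlying choice. With this peptide, as with synaptotagmin-1 C2AB, your scheme can give much stronger lipid and content signals than its reverse, inviting an unsupported claim of extensive fusion. Here there is no more elaborate method to defer to, and neither orientation is necessarily correct.

Please bring a reversed pair too, matched in size, lipid concentration and protein incorporation. Run both pairs at every peptide concentration, across independent preparations. Report them separately, and quote an extent of fusion only if the calibrated signals agree.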